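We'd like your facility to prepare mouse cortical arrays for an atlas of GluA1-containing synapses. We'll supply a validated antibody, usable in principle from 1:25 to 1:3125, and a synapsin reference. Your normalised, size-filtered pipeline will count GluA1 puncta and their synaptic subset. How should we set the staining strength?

A subset invites division by its total, but when a treatment alters both, the quotient can misrepresent what happened. Sequencing has a related trap: dividing by total reads distorts genes that don't scale with that total.

Here the subset and total shrink together on dilution. Judged by synaptic fraction, a weak stain would pass, and your atlas would omit many synapses. The few series available show a nearly steady fraction across your range, despite a two- to eightfold loss of detections.

We'll therefore run fivefold dilutions on at least three consecutive sections each, with a common cutoff. We'll choose one that preserves synapses per cubic micrometre, probably 1:25 to 1:125. Should you send alternative antibodies, we'll rank them mainly by fraction.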